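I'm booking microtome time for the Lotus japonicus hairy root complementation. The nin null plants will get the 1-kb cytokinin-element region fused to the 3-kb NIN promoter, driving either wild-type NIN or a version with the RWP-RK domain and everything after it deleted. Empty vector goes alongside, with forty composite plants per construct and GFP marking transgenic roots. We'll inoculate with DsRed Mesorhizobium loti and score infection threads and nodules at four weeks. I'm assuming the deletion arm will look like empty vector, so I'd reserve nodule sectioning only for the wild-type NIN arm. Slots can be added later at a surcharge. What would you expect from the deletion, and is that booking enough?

Cutting NIN at the start of the RWP-RK domain removes both its DNA-binding region and the downstream PB1 interaction domain. The remaining portion has no evident way to recognize targets such as NF-YA1 or the genes needed for infection. Even if it accumulated well above the normal level, extra protein would not replace the missing binding activity. Nor is there endogenous NIN for it to assist or inhibit in a null background. I would expect root hair deformation and excessive curling, with essentially no infection threads or nodules, as with empty vector.

The wild-type arm is where the amount of material is less certain. The cytokinin-element region supports the inner-root expression needed for organogenesis, while the proximal promoter supports the epidermal response, but hairy root rescue varies with each insertion. If only a quarter to a half of forty plants were rescued, with a few nodules each, you would still have dozens to section. Four weeks is comfortably longer than the roughly two needed for Lotus nodules to appear, leaving room for delayed rescue.

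Against a background near zero, forty plants also make a useful test of the deletion. If it allowed nodulation in one plant in ten, you would have about a 98% chance of seeing at least one, provided nearly all carry transgenic roots. GFP identifies the roots to score, and DsRed lets you see infection threads and distinguish colonized nodules from hairy root swellings in whole mounts. Sections could reveal a few hidden cortical divisions, but your stated readouts do not depend on those.

The costs are similarly uneven. Reserving all three arms would roughly triple the booking for two groups that will probably yield nothing to cut. An unexpected nodule would be visible at scoring, and fixed tissue keeps while a slot is arranged, so being wrong costs only a surcharge and a short wait. Your booking is enough, and I would reserve sectioning for the wild-type NIN arm alone.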